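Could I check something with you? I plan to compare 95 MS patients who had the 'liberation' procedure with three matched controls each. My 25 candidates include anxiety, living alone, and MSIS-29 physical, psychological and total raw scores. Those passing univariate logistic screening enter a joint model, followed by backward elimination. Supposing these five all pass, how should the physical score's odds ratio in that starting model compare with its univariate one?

Let's write down what each odds ratio compares. In the univariate model, we compare patients with their matched controls per point of physical score. Anxiety and psychological burden may also differ between them, and matching won't cancel those differences unless we matched on them. We might therefore expect adjustment to pull the physical odds ratio towards one and widen its interval. Ordinary overlap, such as that between anxiety and the psychological score, could do this while still leaving the model estimable.

But now let's look at what the joint model holds fixed. The MSIS-29 raw total is the 20 physical items plus the nine psychological items, so T = P + S exactly. We are asking for the effect of raising P by one point while neither S nor T changes, which is impossible. If we add any constant to both subscale coefficients and subtract it from the total's coefficient, every prediction stays the same. Taking differences within matched sets doesn't help, because the identity holds for those differences too.

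The software will either complain or drop one score, often according to entry order. If it drops the total, we get the physical effect adjusted for psychological score. If it drops the psychological score, we get the effect of swapping a psychological point for a physical one at a fixed total. That is the ratio of the two subscale odds ratios, and it could fall below one even if both favour having the procedure. Backward elimination would then inherit this arbitrary choice.

So the physical score has no uniquely defined odds ratio in that starting model, and we can't compare it with the univariate one. We should choose beforehand between the two subscales and the total alone. Since the physical score interests us, let's omit the total and fit conditional logistic regression. Some attenuation is then plausible, though not guaranteed.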